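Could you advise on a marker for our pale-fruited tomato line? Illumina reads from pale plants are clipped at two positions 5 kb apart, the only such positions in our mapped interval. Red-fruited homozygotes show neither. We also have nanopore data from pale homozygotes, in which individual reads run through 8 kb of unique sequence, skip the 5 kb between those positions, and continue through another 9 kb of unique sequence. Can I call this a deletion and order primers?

Yes, go ahead. Clipping can mislead when reads from DNA missing in the reference settle on a similar repeat at an intact site. Your nanopore reads already cross the entire variant from one unique flank to the other, accounting for both clusters with no extra sequence. Call the 5 kb deletion and refine its junction with the Illumina split reads. Order two flanking primers and one inside the deleted segment, positioned so that the two alleles give short products of different sizes. Then score your plants and check segregation with fruit colour.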